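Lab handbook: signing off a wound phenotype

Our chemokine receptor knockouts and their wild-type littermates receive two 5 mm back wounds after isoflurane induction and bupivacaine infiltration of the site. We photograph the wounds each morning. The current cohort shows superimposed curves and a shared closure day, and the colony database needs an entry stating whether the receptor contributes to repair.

1. Enter "unresolved; no difference detected under bupivacaine". The drug can slow healing for days and erase a genotype gap, even with everyone dosed and closure day unchanged.
2. Randomise both genotypes concurrently to bupivacaine or saline, because adding drug-treated mice cannot remove the bias.
3. Give all arms the same vet-agreed alternative analgesia, since that may also affect healing.
4. Compare baseline-normalised areas per mouse over days 0–5. Slower wild types and a smaller gap with bupivacaine indicate masking. Other labs report mixed findings, so let this check decide.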